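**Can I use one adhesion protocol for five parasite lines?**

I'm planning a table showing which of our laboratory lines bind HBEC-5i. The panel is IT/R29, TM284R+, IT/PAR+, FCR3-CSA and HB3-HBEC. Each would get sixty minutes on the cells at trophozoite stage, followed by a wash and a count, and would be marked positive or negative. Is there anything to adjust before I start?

Your first three lines form rosettes, so give them an overnight ring start too before marking any negative. IT/R29 is near background at sixty minutes, but binds on the order of eight times more overnight. There are informal signs that TM284R+ benefits as well. Knobless IT/PAR+ binds in neither format.

For the extra arm, load 500 µl of unpurified rings per well (5% parasitemia, 1% hematocrit, in HBEC-5i medium) onto eight-well chamber slides past 70% confluence. Incubate overnight at 37°C in 5% CO₂. Remove the chambers, then lay the slides cell side down on tube lids for half an hour in 90-mm dishes with 10 ml of warm, bicarbonate-free RPMI, pH 7.2. Read ten fields, because bound cells bunch together.

Success with this is uneven between labs, so make your own comparison fair. Give both arms the same medium and gravity wash, no shaking, and binding and nonbinding controls. If both are blank while the positive control binds, check wash losses.

Keep sixty minutes for nonrosetting FCR3-CSA and HB3-HBEC, and use overnight coculture wherever rings clearly improve binding.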